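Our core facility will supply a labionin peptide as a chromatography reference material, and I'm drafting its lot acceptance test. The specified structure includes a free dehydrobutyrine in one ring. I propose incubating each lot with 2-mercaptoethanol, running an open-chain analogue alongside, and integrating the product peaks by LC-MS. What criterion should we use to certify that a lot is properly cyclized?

Correctly cyclized peptide can add mercaptoethanol. In at least one scaffold, dehydrobutyrine inside labionin reacts under mild conditions while the open-chain counterpart does not. An adduct limit could therefore reject good lots, and you can check your material's behavior on a structurally confirmed sample.

Base acceptance on two other tests. Iodoacetamide treatment of a separate aliquot should give no +57.02 Da product from free cysteine. LC-MS after hydrolysis and derivatization should show labionin rather than lanthionine, since lanthionine plus dehydroalanine has the same intact mass. Certify cyclization for lots that pass both.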